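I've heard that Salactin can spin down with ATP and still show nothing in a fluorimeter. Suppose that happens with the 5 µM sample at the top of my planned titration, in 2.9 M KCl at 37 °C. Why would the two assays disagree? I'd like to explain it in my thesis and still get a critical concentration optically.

The cause is unresolved. Salactin does sediment under your conditions while sometimes giving no right-angle signal, and in PEG with ATP it forms long bundles and scatters. PEG probably acts through crowding, but whether it collects existing filaments or encourages assembly remains open, so claim neither in your thesis.

The remedy works regardless, giving a threshold near that from PEG-free pelleting. Make up your titration with 17.6% PEG 8000 and 3 mM MgATP, allow three hours at 37 °C, and report where blank-corrected 90° scattering at 315 nm begins increasing.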